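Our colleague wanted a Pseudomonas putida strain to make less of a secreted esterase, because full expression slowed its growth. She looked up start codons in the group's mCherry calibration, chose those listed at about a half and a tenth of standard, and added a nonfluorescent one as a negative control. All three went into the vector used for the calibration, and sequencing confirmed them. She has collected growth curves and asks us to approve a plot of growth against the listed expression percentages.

The horizontal axis describes mCherry, and the esterase levels remain unknown. Behind the same promoter and ribosome-binding site, a codon can be several times stronger or weaker on a new gene. Her points may be out of order, and her negative control may make substantial enzyme. She should assay all three over a wide dilution series before attaching numbers to them.

To get the strain she wants, she should let the esterase gene supply the ranking. After checking its opening codons for other in-frame starts, she should amplify it with primers carrying N at each start position and sequence the pool to confirm an even mix. She can then screen around 100 colonies for esterase activity and growth beside the parent. That gives a 79% chance of sampling any particular codon, and better odds if several are suitable. The best compromises should be sequenced, reconstructed and assayed again, with a protein measurement to support any claim of reduced expression.

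This advice rests on a few genes in E. coli. Her own assays will show how well the calibration transfers in Pseudomonas.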